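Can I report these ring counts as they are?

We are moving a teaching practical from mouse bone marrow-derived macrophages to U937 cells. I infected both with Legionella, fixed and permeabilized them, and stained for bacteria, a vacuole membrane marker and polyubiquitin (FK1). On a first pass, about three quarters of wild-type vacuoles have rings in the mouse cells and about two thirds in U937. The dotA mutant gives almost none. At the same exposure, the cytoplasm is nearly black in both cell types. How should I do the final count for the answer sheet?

Counts like these arise because FK1 binds polyubiquitin throughout the cell, and you see a ring wherever the vacuole rim outshines its surroundings. When the cytosol is bright, coated vacuoles can blend in and the percentage comes out falsely low.

Your cytoplasm is nearly black in both cell types, and wild type separates clearly from dotA. That problem is absent, so go ahead and count intact cells.

1. Include wild type as the positive control and translocation-defective dotA as the negative control in each cell type and replicate.
2. Fix and stain all coverslips alike, and image them with identical, unsaturated settings.
3. Select vacuoles using the bacterial and membrane channels before looking at FK1.
4. Set the threshold for a positive rim from the dotA vacuoles.
5. Score at least 100 vacuoles per condition in each replicate.
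6. Calculate 100 × positive vacuoles / vacuoles scored, and report the mean and spread across replicates, with the dotA values alongside.

Your first pass fits expectations. Roughly 55–80% of wild-type vacuoles usually score positive in intact cells of these two types.

Labs have had mixed results on whether cytosolic staining hides rings in U937 cells, so check the cytosol and both controls again with each new batch. The same effect has been suggested for Drosophila Kc167 cells but is unconfirmed. If bright cytosol ever did obscure your wild-type control, you would break the cells gently, pellet the nuclei, and spin vacuoles from the postnuclear supernatant onto coated coverslips before fixing and staining them.

With controls as clear as yours, that extra preparation is only an optional cross-check. Put the intact-cell percentages on the answer sheet.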